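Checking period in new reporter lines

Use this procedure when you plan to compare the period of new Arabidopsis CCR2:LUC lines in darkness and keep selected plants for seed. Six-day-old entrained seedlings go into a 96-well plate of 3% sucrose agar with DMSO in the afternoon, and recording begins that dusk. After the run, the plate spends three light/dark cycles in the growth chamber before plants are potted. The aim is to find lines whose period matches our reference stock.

Extra light/dark cycles in the wells weaken and delay rhythms in darkness when they come before recording. Here the three cycles follow the last measurement, so neither the added age nor the added time in the wells can affect the data. Use the standard procedure.

1. Load the new lines and reference stock on the afternoon of day six, one seedling per well, so that each trace belongs to an identifiable plant.
2. Record from that dusk in darkness at 21°C, because constant conditions reveal the clock's own period.
3. Export the traces and return the plate to the chamber for its three cycles, which give the plants light again before they go into soil.
4. Fit the traces by FFT-NLLS, which estimates each period and indicates how reliable the rhythm is.
5. Compare each line's periods directly with those of the reference, since all were measured under the same conditions.
6. Pot healthy seedlings from the lines that match the reference, and grow them on for seed.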